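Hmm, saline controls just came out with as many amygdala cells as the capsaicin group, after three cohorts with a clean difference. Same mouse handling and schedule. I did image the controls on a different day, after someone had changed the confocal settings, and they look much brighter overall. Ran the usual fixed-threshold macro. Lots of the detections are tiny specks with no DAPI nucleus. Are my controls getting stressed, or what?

Your controls are probably fine, and this is almost certainly an imaging artifact. Brighter images push background and autofluorescence over a fixed threshold, and tiny specks without a nucleus aren't cells. Stress would give you more real, nucleated neurons.

Compare the metadata from the two days for laser power, gain, offset, pinhole, pixel size, averaging and bit depth. Then load the settings from an original capsaicin image and reimage a few sections from both groups in one session. If the controls drop back to their usual level, reimage the whole cohort that way, with the groups interleaved. Avoid just rescaling the bright images or giving them their own threshold, since gain isn't linear and saturated pixels can't be recovered.

For an answer today, have someone blind to group hand count three or four matched sections per group, accepting only cell-sized objects with a DAPI nucleus. Brightness will still bias this a little, but the difference should largely return.

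I'd also add a DAPI overlap requirement and a minimum size to the macro. Around 20 to 30 square microns is a reasonable start for nuclei, or somewhat more for filled cell bodies. Use calibrated units, because a changed zoom silently alters any cutoff set in pixels. Check it against your hand counts, then run it on both groups and an earlier cohort.

If the controls are still brighter at identical settings, suspect staining or fixation, especially if they were processed separately. Specks that glow in several channels suggest autofluorescence, while specks confined to the stained channel suggest antibody aggregates. Process spare sections from both groups together, and spin down the secondary first if you use one. Only if real cells remain elevated would I look into stress, such as fighting or a cage change near the experiment.

For future cohorts, keep one reference slide and image it at the start of each session, so you catch changed settings before collecting anything.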